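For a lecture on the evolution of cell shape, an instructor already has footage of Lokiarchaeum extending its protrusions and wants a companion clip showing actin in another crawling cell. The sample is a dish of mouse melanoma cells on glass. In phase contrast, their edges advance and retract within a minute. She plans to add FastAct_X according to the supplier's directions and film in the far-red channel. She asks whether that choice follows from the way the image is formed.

A pixel's signal is approximately background plus the product of filament amount, the fraction of sites occupied by probe, and brightness per bound probe. At equilibrium, occupancy is C/(C + Kd), where C is free intracellular probe and Kd is its dissociation constant. Short-lived filaments must also acquire probe before they disassemble. A probe's advertised performance therefore carries over when the actin and the cell's uptake resemble those it was developed for.

That condition can fail in Asgard archaea. In Lokiarchaeum, with its divergent actin, FastAct_X barely stains while original FastAct works, although the roles of affinity and uptake remain unresolved.

The cells being stained here come from a mouse. They have the conventional actin for which FastAct_X was designed, so the archaeal ranking has no bearing on her choice, and picking a probe for fast turnover is sound.

She should use the supplier's dilution and incubation, keep the dish at 37 °C and record every few seconds at low illumination. After the routine check that edges move as they did before staining, she can use the clip.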